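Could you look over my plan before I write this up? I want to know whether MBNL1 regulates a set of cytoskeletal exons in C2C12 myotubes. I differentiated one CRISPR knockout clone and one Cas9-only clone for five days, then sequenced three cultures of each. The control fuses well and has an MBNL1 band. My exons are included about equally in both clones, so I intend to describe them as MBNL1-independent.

Calling them independent now could dismiss real targets. A selected control can fuse and show a band while holding too little MBNL1 to regulate any but the most sensitive exons.

Differentiate parental C2C12 alongside the knockout and several control clones. Quantify MBNL1 on one membrane against serially diluted parental lysate, with loading and differentiation markers. Then measure your exons in the parent, the knockout and controls that match the parent. How often controls run low is unknown, so yours may pass. Until it does, claim only that these two clones splice the exons similarly.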